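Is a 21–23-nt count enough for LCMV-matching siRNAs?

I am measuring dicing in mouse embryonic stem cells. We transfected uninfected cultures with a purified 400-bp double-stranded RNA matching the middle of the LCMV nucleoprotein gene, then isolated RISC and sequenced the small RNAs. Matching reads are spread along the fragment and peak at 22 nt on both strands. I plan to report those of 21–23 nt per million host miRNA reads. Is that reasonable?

Yes, your planned count suits this experiment.

A size window can mislead during LCMV infection, when viral 5′ ends yield abundant small RNAs with a non-templated G. Those appear largely Dicer-independent, remain after RISC purification, and spread from their 20-nt peak into the siRNA range. In that situation, you would identify them by soft-clipped alignment and total them separately, while preserving the other terminal reads, which include likely siRNAs.

Your cultures are uninfected, however, and received only an internal piece of one gene. They contain neither viral segment termini nor viral mRNA ends, so the source of those fragments is absent. There is no reason to exclude a read of yours because it begins with G.

Map to the mouse genome plus the transfected sequence, count each matching 21–23-nt read once across the two strands, multiply by 1,000,000 and divide by host miRNA reads. Show the length distribution next to that value. The 22-nt peak on both strands, with coverage along the duplex, supports the usual interpretation that these are siRNAs.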